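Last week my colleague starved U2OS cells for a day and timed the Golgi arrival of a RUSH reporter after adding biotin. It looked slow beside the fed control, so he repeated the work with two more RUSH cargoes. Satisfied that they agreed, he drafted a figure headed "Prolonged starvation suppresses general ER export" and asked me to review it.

Add a differently released cargo and an endogenous cargo needing no release before keeping that heading. Your reporters all depend on biotin uptake and unhooking, which starvation might slow. Use mutant FKBP aggregates released with 50 µM synthetic FKBP ligand, and measure initial brightening of new peripheral puncta of endogenously tagged ERGIC-53. Both can look normal after prolonged starvation while RUSH stays delayed. That may vary between lines, so compare all three assays at 0, 2 and 24 hours. Claim general suppression only if all slow. A RUSH-only delay is cargo- or assay-specific.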